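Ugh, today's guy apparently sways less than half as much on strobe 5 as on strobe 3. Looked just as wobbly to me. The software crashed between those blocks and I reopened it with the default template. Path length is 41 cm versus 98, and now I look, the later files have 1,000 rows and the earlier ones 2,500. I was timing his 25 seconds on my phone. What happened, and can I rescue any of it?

The default template almost certainly changed your trial length or sampling rate. It either dropped from 100 Hz to 40 Hz, since 2,500 and 1,000 rows over 25 seconds give exactly those rates, or stayed at 100 Hz and recorded only 10 seconds while your phone kept running. The path lengths make that second explanation my best bet: 41/98 is 0.42, almost exactly the ratio of the row counts. Real sway is mostly below a few hertz, so sampling at 40 Hz shouldn't lose over half the path unless the signal is very noisy.

Check the time column, file header or default template's settings. If those don't help, record a dummy trial with that template, step on the plate at 15 seconds, and see whether the step appears.

- If it recorded 10 seconds, his mean velocity was 4.1 cm/s on strobe 5 and 3.9 on strobe 3, which matches what you saw. Crop the earlier trials to their first 10 seconds and compare those. Don't scale up to 25 seconds, because sway is often greater early in a trial.
- If it recorded 25 seconds at 40 Hz, you have whole trials. Apply the same 10 Hz low-pass filter to both sets, resample the earlier ones to 40 Hz and recompute path length. Check that your analysis isn't assuming 100 Hz.

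Either way, compare the templates' filter, calibration and zeroing settings, and confirm that vertical force gives the same body weight before and after the crash.

Ten-second trials are less reliable and not directly comparable with everyone else's 25 seconds. If you can get him back, repeat both blocks. Otherwise, treat his strobe 5 as missing in the main analysis, and include him in a secondary one with everybody cropped to 10 seconds. Keep the originals, save your study template as the default, and check the row count after any restart.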